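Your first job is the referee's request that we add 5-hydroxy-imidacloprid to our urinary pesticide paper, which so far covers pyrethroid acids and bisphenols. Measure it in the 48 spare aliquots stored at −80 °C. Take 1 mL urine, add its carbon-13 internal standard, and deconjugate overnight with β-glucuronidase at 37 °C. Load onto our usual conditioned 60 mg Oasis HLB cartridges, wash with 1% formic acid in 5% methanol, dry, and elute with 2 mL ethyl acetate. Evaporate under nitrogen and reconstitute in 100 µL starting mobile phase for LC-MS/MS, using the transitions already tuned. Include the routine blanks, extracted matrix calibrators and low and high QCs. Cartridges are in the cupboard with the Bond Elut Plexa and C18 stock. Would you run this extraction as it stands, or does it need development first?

We are adding a more polar compound to a method used for pyrethroid acids and bisphenols, so let's follow it through and see where we could lose it. Would it break through on loading? That might worry us more on C18, but HLB retains moderately polar aromatic compounds well, and 1 mL of urine is a modest load for 60 mg. Could the acid wash remove it? Despite all its nitrogens, the nitroguanidine group and chloropyridine ring are very weak bases, so it stays essentially neutral, and 5% methanol is a weak eluent.

Elution deserves a closer look, because ethyl acetate is less polar than methanol. Still, it is a good hydrogen bond acceptor and an effective eluent for small neutral molecules on dried HLB. We have no ionic interaction to break, and 2 mL is many bed volumes, so there is no clear reason to change solvent or move to Plexa.

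What about degradation? The hydroxy metabolite can dehydrate to the olefin under forcing acidic conditions, but our acid exposure is a brief wash. Storage at −80 °C and enzyme treatment at 37 °C are mild, and the compound is not volatile under nitrogen. Concentrating urine tenfold could suppress ionization, but the carbon-13 standard goes in first and coelutes, so it tracks both suppression and extraction losses. It cannot restore lost sensitivity, but our low QC and extracted calibrators would already reveal that problem.

We should run the extraction as it stands, with the planned blanks, calibrators and QCs deciding batch acceptance. We can be fairly confident that it will work without separate development.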